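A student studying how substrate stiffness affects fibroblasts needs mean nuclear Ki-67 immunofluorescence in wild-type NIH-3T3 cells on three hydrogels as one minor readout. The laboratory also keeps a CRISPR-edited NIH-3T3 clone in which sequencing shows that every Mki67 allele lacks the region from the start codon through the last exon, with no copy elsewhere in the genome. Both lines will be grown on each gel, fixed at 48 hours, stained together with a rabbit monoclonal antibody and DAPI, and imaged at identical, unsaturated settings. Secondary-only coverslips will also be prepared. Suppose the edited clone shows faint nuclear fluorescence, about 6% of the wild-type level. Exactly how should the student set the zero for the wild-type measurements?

We first need to know whether that faint signal could be real Ki-67, because then subtracting it would remove part of what we want to measure. An edited line can retain a truncated protein through exon skipping or a downstream start, but here every allele lacks the whole coding region and there is no copy elsewhere. Nothing remains to encode the epitope. The 6% must therefore come from some mixture of autofluorescence, camera offset and off-target binding by the two antibodies.

The secondary-only coverslips capture most of those contributions, but they miss anything the rabbit monoclonal sticks to, so they could put our zero too low. The edited nuclei include all of them. That also means subtracting both controls would remove the shared background twice. Nor would the dimmest wild-type nuclei serve, since cells leaving the cycle can retain some Ki-67, and their abundance may itself depend on stiffness.

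Could the clone have a different background from its parent? Clonal variation or altered chromatin might shift it a little, but even an error of a fifth in a 6% blank is only about 1% of the wild-type signal, which hardly matters for a minor readout. The gels are a more plausible source of variation, since they may retain antibody differently and change how flat the nuclei lie. We already have both lines on every gel, stained together and imaged identically without saturation, so each gel can supply its own blank. It should be subtracted as an intensity, because a fixed percentage would wrongly make background scale with expression.

We can confidently use the edited clone as zero. For each hydrogel and staining run, measure mean intensity within DAPI-defined nuclei identically in both lines, then subtract the edited clone's average from the matching wild-type values, retaining any that come out negative. That is the whole correction, with the secondary-only coverslips serving simply as a staining check.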